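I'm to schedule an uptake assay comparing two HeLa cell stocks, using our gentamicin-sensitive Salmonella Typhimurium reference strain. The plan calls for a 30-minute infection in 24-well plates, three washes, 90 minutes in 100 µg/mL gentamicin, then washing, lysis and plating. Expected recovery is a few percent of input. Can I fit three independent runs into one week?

I'll be inferring entry from whatever is left in a whole well. Anything that persists on the outside would be added to the total, so do I need to budget days for a dose pilot?

I would with Bordetella bronchiseptica. Its cytotoxicity favours a brief drug step and no spin, and killing it in 30 minutes can take about 1 mg/mL. With only 0.01% of input recovered from inside, rare survivors can dominate unless the dose is titrated until none appear.

That takes an incomplete kill alongside a tiny signal. I have a susceptible enteric organism, the very kind for which 100 µg/mL is established, with triple the exposure and a signal hundreds of times larger. The standard protocol applies. I'll run fresh cultures on Tuesday, Wednesday and Thursday, include both cell stocks each time, and count the last plates on Friday.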